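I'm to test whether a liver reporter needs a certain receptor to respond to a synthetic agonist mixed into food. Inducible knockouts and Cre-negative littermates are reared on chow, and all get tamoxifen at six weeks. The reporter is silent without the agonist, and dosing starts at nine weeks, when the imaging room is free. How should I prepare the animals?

Tamoxifen's own effects on liver are the obvious worry, but both genotypes receive it.

More interesting is that I'm removing a receptor partway through life and reading something that food switches on. States set up by earlier feeding can outlast whatever established them. Vitamin A in chow induces Stra6 in brain vessels, for instance, and much of it remains weeks after RARγ deletion, so the receptor looks less necessary than it is for induction. There, one must withhold the vitamin, delete, and then refeed.

But that requires the target to have been on before deletion. My reporter needs a compound that these mice first meet three weeks after tamoxifen, so there is no earlier expression to inherit.

I'll rear them on ordinary chow, verify deletion as usual, start the agonist at nine weeks, and compare the reporter between genotypes.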